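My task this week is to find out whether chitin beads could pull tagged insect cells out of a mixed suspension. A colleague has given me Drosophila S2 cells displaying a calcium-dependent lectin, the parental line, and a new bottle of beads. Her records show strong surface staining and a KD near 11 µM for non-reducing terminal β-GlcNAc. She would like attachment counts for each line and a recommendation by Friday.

A quick test with rinsed beads could have me rejecting a capture tag that works. This lectin needs chain ends, and a long chitin chain has only one of the right kind, which may be hidden. At this affinity, a cell needs several bonds together, and abundant display cannot compensate for missing partners. My priority is therefore to cut new ends with chitinase.

First I will wash off the storage liquid and hold back some untreated beads. The others get a partial digestion with *Trichoderma viride* endo- and exochitinases. I have no validated recipe, so I will try 0.1–1 mg/mL at pH 6 and 25 °C, withdrawing beads after 15, 60 and 240 minutes. Each portion needs thorough washing, because even micromolar GlcNAc or diacetylchitobiose could compete.

Next I will fluorescently stain both lines and suspend them in binding medium containing 10 mM CaCl₂. Each line goes onto untreated and digested beads, with cells and beads mixed 3:1. To 200 µL of mixture I will add 1 mL medium, invert, and wait two minutes. Then I will invert again, give the beads ten seconds to sink, and draw off the liquid. I will do that wash twice in all.

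From about ten comparable fields per condition, I will work out attached/(attached + free). I must not call that capture yield, since it omits the discarded cells. Clumping does not count as bead binding either. If I see clumps, 25 mM EDTA in a spare aliquot should disperse any that depend on calcium. A tube with free GlcNAc will check specificity.

I will choose the gentlest digestion that keeps beads whole and clearly tells the lines apart. I expect substantial binding only from tagged cells on digested beads. Still, the evidence comes from yeast with a single lectin and bead source, and end exposure is inferred, so my recommendation must wait for all four combinations.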